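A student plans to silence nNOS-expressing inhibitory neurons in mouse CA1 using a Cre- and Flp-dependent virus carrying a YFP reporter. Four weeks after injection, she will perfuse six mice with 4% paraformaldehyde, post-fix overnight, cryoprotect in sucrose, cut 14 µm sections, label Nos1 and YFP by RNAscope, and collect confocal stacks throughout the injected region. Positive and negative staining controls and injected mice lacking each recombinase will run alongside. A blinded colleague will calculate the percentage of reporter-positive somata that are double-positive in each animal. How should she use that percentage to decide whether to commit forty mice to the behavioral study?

The percentage measures how often a reporter-positive cell contains Nos1, which is only part of what the behavioral study requires. It could be 95% even if the virus reached just a tenth of the intended neurons. Requiring two recombinases makes incomplete coverage a real risk, and a negative behavioral result would then say little about the cells' function.

A high percentage could also overstate specificity. CA1 pyramidal neurons can express Nos1, usually at lower levels than the interneurons, and RNAscope is sensitive enough to detect it. A wrongly labeled excitatory cell could therefore count as a success. The intersectional design should make this uncommon, but the proposed stain cannot verify its inhibitory half. Mice lacking a recombinase test viral leak, not whether the drivers are active in the right cells.

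The other technical concerns are less persuasive. The staining controls should expose RNA damage from fixation or nonspecific signal, while the missing-recombinase mice should reveal probe signal from unrecombined vector. Thin sections will cut through some somata, but confocal stacks help assign puncta to the right cell. Six animals scored blind are reasonable for detecting a major targeting problem.

She should add a Gad1 probe to the same sections and have her colleague also count all Nos1/Gad1-positive somata within a predefined CA1 target region, including those without YFP. Each mouse then yields specificity, the fraction of reporter cells carrying both markers, and coverage, the fraction of cells with both markers carrying the reporter. Reasonable thresholds, set beforehand and admittedly matters of judgment, would be about 85% specificity and 60% coverage in at least five of six mice, with negligible control labeling. Meeting both would justify committing the forty mice on targeting grounds, whereas a high double-positive percentage alone would not.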